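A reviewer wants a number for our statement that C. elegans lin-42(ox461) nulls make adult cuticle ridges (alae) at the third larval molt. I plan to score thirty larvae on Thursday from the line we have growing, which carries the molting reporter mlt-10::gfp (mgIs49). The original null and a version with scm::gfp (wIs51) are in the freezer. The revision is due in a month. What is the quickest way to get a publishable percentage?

Thursday's count would understate the defect about fourfold. Only around a quarter of ox461 animals make early alae when they carry mgIs49, compared with essentially all of those without a reporter. Scoring more larvae would just make the wrong figure more precise. The wIs51 version is worse, since that marker leaves almost none of these nulls with early ridges.

Thaw the original null today and let it recover for a couple of well-fed generations. Then hatch eggs sparsely on OP50 at 20°C, keeping the lawn ample because starvation can also hide the defect. Choose your thirty at the third molt by vulval invagination, ignoring their age. Differential interference contrast will show the ridges without any fluorescent label. Tally absent, partial and complete alae, and calculate the percentages with any and with complete ridges.

For future work needing a seam label, elt-5::his-24::mCherry (gaIs233) maintains this null's alae frequency, but there is no need to build that strain now. Send the reviewer the unmarked percentages, with the full genotype in the legend.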